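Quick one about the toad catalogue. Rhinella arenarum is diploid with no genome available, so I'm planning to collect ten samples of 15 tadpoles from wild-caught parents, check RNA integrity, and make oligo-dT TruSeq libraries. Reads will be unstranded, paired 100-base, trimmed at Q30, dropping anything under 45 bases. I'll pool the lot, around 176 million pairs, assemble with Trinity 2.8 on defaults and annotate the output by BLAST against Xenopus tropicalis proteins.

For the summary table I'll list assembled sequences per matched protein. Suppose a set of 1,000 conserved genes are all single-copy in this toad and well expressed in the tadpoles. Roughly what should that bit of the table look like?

I start with what this count responds to, which is the number of Trinity sequences whose best hit is a given Xenopus protein. Trinity reports alternative paths through its assembly graph, so that number reflects transcript variation and assembly behaviour as well as gene copies.

What would I see with no duplication at all? The pool contains 150 tadpoles from wild parents, so it carries at least several haplotypes at many loci. Isolated SNPs often collapse, but indels and clusters of differences can produce separate sequences. Whole tadpoles also supply splice variants from many tissues, along with partly spliced RNA. At 176 million pairs, well-expressed genes will have enough reads for minor forms to assemble, even with default read normalisation. Nearly all these versions will hit the same protein. For the table to read mostly one, such branching would have to be rare, and I expect it to be common here.

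I also wonder about fragmentation, since Q30 trimming and oligo-dT selection can thin coverage and split a transcript into pieces that each earn a hit. For well-expressed genes in intact RNA, that should be a smaller contribution, mostly affecting long transcripts.

So I expect nearly all 1,000 genes to be found, but represented by several thousand sequences. My rough estimate is two to five for a typical protein, with a minority at exactly one and a tail beyond ten. That would resemble widespread duplication even though every gene is single-copy. I would label the column as assembled transcripts and add counts of Trinity gene groups per protein, which should be much closer to one. Choosing one representative per group and checking whether the remaining hits overlap or cover different parts of the protein will separate fragments from possible paralogues, though real duplication would need genomic evidence.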